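Why might a process continue after you disable it? In Arabidopsis, a silencing RNA made in veins bleaches the surrounding leaf. Mutants with faulty channels between cells can still bleach, probably because sap and a less affected kind of channel deliver the RNA anyway.

Likewise, a drug that enlists two enzymes to destroy a protein can stay potent when altered to enlist only one. Probably more of it builds up in cells and works through the other. In both cases, closing one path leaves another open.

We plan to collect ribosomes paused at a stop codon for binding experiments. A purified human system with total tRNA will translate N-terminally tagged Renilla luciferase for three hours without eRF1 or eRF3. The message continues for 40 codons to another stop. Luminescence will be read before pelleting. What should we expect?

The plan assumes that a blocked exit is the only exit, but traffic can escape by another. Mismatched tRNA is the counterpart of the sap or second enzyme: it apparently decodes the unattended stop. We could therefore overestimate pausing and collect ribosomes at the wrong position.

Activity can remain near normal despite the omission, with longer products revealing the missing termination. Experience varies among laboratories, so check first:

1. Run pilot reactions with and without both factors.
2. Split each between luminescence and an anti-tag blot, using a neutral-pH gel that resolves a 4.4 kDa extension.
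3. Include a known stalling construct, and treat aliquots with RNase A.
4. Read a shift that disappears as peptidyl-tRNA. If longer bands persist, suspect readthrough, and do not treat the preparation as uniformly paused at the first stop.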